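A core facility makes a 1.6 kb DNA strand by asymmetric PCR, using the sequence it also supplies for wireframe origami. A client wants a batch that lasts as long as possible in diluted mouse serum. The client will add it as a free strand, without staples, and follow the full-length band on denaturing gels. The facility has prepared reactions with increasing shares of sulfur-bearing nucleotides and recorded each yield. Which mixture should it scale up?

Most people would take the highest α-thio-dNTP share that still gives enough product. To see whether that is sound, consider how the band disappears.

Suppose a strand has L linkages, of which a fraction p are phosphorothioates. Nucleases cut ordinary linkages at rate k₀ and modified ones at a lower rate k₁. If cuts are independent, the full-length fraction at time t is

S = exp{−Lt[(1 − p)k₀ + pk₁]}.

In this simple model, S rises steadily with p. The share in the reaction is not p itself, but raising it should raise p.

For wireframe origami, survival also depends on correct folding. Heavy substitution spoils folding well before PCR fails, so survival peaks near a 15–20% share. This client's strand is never folded with staples, so that penalty is absent.

Go ahead with the highest share that supplies enough full-length DNA. Gel-purify it, pool reactions as needed, and confirm the benefit in serum beside an unmodified strand, dividing each band's intensity by its starting value.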